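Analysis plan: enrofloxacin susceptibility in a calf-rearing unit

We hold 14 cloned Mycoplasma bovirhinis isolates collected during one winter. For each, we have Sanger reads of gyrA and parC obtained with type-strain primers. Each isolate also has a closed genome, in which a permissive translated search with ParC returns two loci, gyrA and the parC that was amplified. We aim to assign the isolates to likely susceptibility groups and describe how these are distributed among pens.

We will classify the isolates from the existing reads. A wild-type parC read can mislead in this species when an isolate also carries the divergent homolog parC′, which is common in Japan, escapes type-strain primers and may hold the only Ser80 substitution. Such isolates need a third, separate amplification. Here, every genome is complete and the search accounts for all related loci, so no unread homolog exists and the two reactions suffice.

We will translate the reads with genetic code 4 and examine GyrA codons 70–90 and ParC codons 67–87, using E. coli numbering. Isolates with substitutions at both GyrA Ser83 and ParC Ser80 will be predicted to have low susceptibility. Those with wild-type ParC will be predicted to have higher susceptibility, even if GyrA is altered.

We will measure minimum inhibitory concentrations for any other combination and for representatives of both groups, allowing for slight overlap. Counts will then be tabulated by pen. Because clinical breakpoints are not established, the report will describe predicted susceptibility groups without forecasting treatment success.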